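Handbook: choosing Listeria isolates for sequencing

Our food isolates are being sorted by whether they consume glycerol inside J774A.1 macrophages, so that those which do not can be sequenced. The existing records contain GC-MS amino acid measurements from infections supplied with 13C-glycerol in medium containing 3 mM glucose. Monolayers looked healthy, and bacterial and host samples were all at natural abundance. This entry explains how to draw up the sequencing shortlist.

Glycerol must pass through the macrophage before it can label the bacteria, and as little as 2.5 mM glucose can leave both unlabelled. The existing records therefore cannot classify any isolate. Repeat the infections before choosing.

1. Expand the macrophages in their usual glucose-containing medium, because prolonged culture on glycerol alone harms them.
2. At infection, wash the cells and add glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. This step matters most. Leaving a little glucose for the cells' comfort can produce a healthy culture and a false negative.
3. Keep every subsequent medium change glucose-free. Dialysed serum should reduce carryover, although its benefit here is untested.
4. Include the wild type to show that labelling works. A mutant unable to catabolise glycerol, which should label over tenfold less, confirms that the signal reflects bacterial catabolism.
5. Harvest at about six hours, since brief withdrawal is what protects the host. Compare viability and bacterial counts with a glucose-fed infection to detect damage.
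6. Analyse host and bacterial protein separately by GC-MS, because the host fraction reports on delivery.
7. Correct for natural abundance. Calculate percentage 13C excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction of molecules with i of their n carbons labelled. Inspect triply labelled aspartate, since Listeria makes its own aspartate but can import alanine.
8. Shortlist an unlabelled isolate only when its host fraction and the wild-type control are labelled. If both fractions are blank, troubleshoot delivery. If bacteria clearly exceed the host, direct use is likely.

Evidence for the glucose effect is narrow, and its threshold and mechanism are unknown. Wild-type wells with and without glucose will check it in our hands. Withdrawal may also increase reliance on glycerol, so do not apply these enrichments to glucose-fed infections.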